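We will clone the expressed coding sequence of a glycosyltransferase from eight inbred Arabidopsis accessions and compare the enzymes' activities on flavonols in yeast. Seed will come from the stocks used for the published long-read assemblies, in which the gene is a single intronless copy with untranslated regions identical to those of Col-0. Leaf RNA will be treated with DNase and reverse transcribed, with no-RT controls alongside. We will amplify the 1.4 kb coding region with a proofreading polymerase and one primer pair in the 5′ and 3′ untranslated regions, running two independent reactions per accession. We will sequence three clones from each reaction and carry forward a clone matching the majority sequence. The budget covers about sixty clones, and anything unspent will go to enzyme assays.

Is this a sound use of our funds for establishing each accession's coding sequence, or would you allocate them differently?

The proposal would sequence 48 clones, using most of its budget to establish eight coding sequences by majority vote. That would be reasonable for unknown alleles, but these accessions already have long-read assemblies made from the same seed stocks. The question is what the transcript or the cloning could produce that those assemblies would not predict.

There is little room for biological surprise. An inbred line with a single copy should yield one allele, so there are no paralogous copies or divergent haplotypes to separate, and template switching between identical molecules would ordinarily recreate the same sequence. Identical untranslated regions remove the concern about primer mismatch. With no introns, there are no exon boundaries to establish. Cryptic splicing is conceivable, but any substantial deletion should show as a shorter product, and editing that changes codons in plants is essentially a feature of organellar transcripts. DNase treatment and the no-RT controls adequately address amplification from genomic DNA.

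The changes most likely to appear are introduced at the bench. Reverse transcriptase makes errors that a proofreading polymerase will faithfully copy, and PCR or propagation can add others. Each plasmid used in yeast must therefore be sequenced in full, since one substitution could masquerade as a difference between accessions. However, the assembly already supplies an independent standard for recognizing such errors. Most 1.4 kb clones should be correct, and five further clones add little once one matches.

The assemblies could themselves contain an occasional error, particularly a small insertion or deletion in a homopolymer. That would appear as a disagreement with the clone, and can be investigated where it occurs. It is very unlikely that a clone and an assembly would independently acquire the same mistake.

I am confident that the design would give the right sequences, but I would allocate the money differently. Take the expected coding sequences from the assemblies, run one RT-PCR per accession, and fully sequence one clone from each, carrying it forward if it matches exactly. Where it does not, sequence a clone from an independent reverse transcription and amplification to see whether the difference recurs. I would expect this to need about eight to twelve clones, with the remaining funds going to replication of the enzyme assays.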